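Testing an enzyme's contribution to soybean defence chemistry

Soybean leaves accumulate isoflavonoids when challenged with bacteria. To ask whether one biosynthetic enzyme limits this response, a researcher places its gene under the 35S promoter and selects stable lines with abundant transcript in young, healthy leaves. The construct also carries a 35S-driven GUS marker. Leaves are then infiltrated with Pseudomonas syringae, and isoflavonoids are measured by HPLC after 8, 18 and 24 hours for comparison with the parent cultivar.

Split each infiltrated sample taken for HPLC, and measure the enzyme's expression in that same tissue against equally infected parent plants. The original screen may overstate or understate the difference that exists during infection. Within about a day, 35S output may diminish, remain constant or grow. The parent may also induce its own copy of the gene enough to cancel a severalfold transcript advantage.

Use the parent and at least two independent lines. Collect an untreated baseline, followed by mock and infected leaves at every HPLC time. A one-day design should include a harvest between 14 and 20 hours, but earlier samples also need testing, since no safe early window is known. If distant leaves feature in the conclusions, assay them separately.

Quantify both RNA and protein, because infection may affect synthesis or turnover. Choose primers and antibodies that recognise native and transgenic products alike. Normalise to references demonstrated to be stable in infected leaves. The GUS marker is unsuitable because it also depends on 35S.

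Calculate two quantities at each harvest:

Overexpression = level in the infected line / level in the infected parent.

Retention = level in the infected line / level in the mock-treated line.

Good retention does not establish overexpression, since the parent may have caught up.

When staining for GUS, grade the midvein, secondary veins and mesophyll individually from 0 to 4. Compare treatments only within a tissue, as cell density and vacuole size affect colour. Confirm by fluorometry or immunoblot, because a saturated stain can mask a decrease.

Describe the lines as overexpressing only at verified times and sites. Without excess enzyme, unchanged isoflavonoid levels cannot show whether that enzyme limits the pathway.

Evidence for a decline under Pseudomonas is thin, and laboratories differ even with the same host and strain, for unknown reasons. Determine the direction and size of any change for each construct.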